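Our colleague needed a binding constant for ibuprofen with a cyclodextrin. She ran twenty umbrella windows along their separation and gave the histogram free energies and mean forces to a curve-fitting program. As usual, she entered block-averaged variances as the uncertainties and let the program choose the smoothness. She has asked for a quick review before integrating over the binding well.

She should refit first. Her program learns a Gaussian process kernel, and its noise has to absorb model mismatch, which even excellent block variances leave out. Without that allowance, the length scale can plunge and carve false dips that the binding integral weights exponentially. She should replace the entered variances with two free ones, one shared by the histogram values and the other by the forces. She should then sample both jointly with kernel amplitude and length scale, using leave-one-out scoring and wide priors. Before integrating, she should confirm that the length scale is not far below her window spacing.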